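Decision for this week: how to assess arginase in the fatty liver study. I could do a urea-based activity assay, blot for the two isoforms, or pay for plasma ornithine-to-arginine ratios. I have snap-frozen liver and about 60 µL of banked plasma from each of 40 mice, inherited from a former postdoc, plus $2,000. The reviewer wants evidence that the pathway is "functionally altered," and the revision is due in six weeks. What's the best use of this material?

Run the activity assay on the liver, since it most directly answers "functionally altered" and should cost only a few hundred dollars.

- Homogenize about 20 mg in cold Tris with 0.1% Triton X-100 and protease inhibitors, without EDTA. Spin and collect from beneath the fat layer.
- Activate with 10 mM manganese chloride for 10 minutes at 55 °C, then incubate with about 250 mM arginine, pH 9.5, at 37 °C for 15 to 30 minutes.
- Pilot dilutions from 1:100 to 1:2,000 to find the linear range, because liver is extremely active.
- Run all 40 in duplicate with groups mixed across plates, subtract time-zero blanks for endogenous urea, and report per milligram of protein.

Next, blot the same lysates for ARG1, normalized to total protein, to see whether abundance explains any change. ARG2 is scarce in liver, so add it only if your claim involves it, with kidney as a positive control.

I'd buy the plasma ratios only if records show each tube was spun immediately and the plasma quickly frozen. Arginine can turn into ornithine in mouse blood even on ice and without visible hemolysis. Injured liver releases arginase, so even equal delays could mimic your expected result. The loss is unpredictable and can't be corrected afterward. If the samples qualify, send 20 µL each as supporting evidence, and have them deproteinized promptly on thawing.

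Pilot this week and aim to finish by week four. Describe the result as arginase capacity, since demonstrating flux would take a tracer study.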